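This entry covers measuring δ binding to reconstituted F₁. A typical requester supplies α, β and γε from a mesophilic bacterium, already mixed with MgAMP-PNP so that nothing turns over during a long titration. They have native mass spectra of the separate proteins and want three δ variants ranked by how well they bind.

Confirm whole rings before titrating. Since δ appears to bind only these, incomplete assembly could make every variant look defective.

1. Reassemble α, β and γε (3:3:1, one hour, 4 °C, 2 mM MgCl₂) with 2 mM ATP, ADP, ATPγS or AMP-PNP, and without nucleotide. AMP-PNP may leave complexes one αβ pair short where the other nucleotides complete them. Experience varies among labs, so test each enzyme.

2. Calculate M(γε) + n[M(α) + M(β)] for n = 1 to 3, including tags and allowing for ε loss, so that partial complexes are recognised.

3. Desorb gently from ammonium acetate containing nucleotide and magnesium, because diluting them causes dissociation.

4. Look for n = 3 in every condition. Its absence is meaningful only when ATP yields it under matching settings.

5. Cross-check by size exclusion, which fragile species may survive, and compare activity with cell-assembled enzyme, since mass does not establish function.

6. Titrate δ into verified rings, trying ADP or ATPγS first, so that the ranking reflects δ itself.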